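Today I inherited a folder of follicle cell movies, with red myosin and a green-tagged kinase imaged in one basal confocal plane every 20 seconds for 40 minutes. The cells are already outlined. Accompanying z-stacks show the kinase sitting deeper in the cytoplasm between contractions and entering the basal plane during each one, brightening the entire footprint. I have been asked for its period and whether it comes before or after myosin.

I will take the mean of each channel over the whole basal outline, frame by frame. The choice of region matters most, and the existing outlines suit this protein.

A cell-wide mean would mislead me if the kinase merely shifted sideways within the imaged plane, as myosin phosphatase does in these cells. The brightening patch and its dimming surroundings would then cancel, and I would need a small region on the myosin patch. But the z-stacks show this kinase arriving from outside the plane, with the entire footprint getting brighter. The pool being depleted lies outside my measurement, so each arrival raises the mean.

First I will play the movies with the outlines overlaid, making sure that they follow their cells and that the basal surface stays in focus. Then I will extract both traces, subtract background, correct bleaching, and divide each trace by its own mean.

For the period, I will autocorrelate each kinase trace and read off the first peak after zero lag. Doing the same for myosin will tell me whether they share a rhythm.

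For the order, I will compute C(τ) = corr[myosin(t), kinase(t + τ)] and find its peak within half a period of zero. A negative τ puts the kinase first, and a positive τ puts it second. The phase is 360° × delay / period. With frames 20 seconds apart, I should be cautious about any lead shorter than that.

Contraction and focus changes can brighten both channels together, so I will also ask for a movie of an inert fluorophore taken with the same settings. Finally, I will report the period, delay and phase from the whole-cell traces, with their spread across cells and egg chambers.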